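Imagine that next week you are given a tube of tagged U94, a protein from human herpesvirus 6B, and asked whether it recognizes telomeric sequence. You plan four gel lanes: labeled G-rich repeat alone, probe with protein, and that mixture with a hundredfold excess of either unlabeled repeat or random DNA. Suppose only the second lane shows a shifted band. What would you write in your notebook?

Those lanes come from DNAs competing for a limited supply of protein, so they reflect amount as well as affinity, and they test just one strand. Measure this protein directly on a sensor chip, under different conditions, and it binds the C-rich strand about a hundred times more tightly than your probe, while binding to a scrambled strand is undetectable. We don't know why the assays disagree. So write "binds DNA," then titrate protein against both strands, the duplex and matched scrambled controls, and compare the affinities before you ever write "nonspecific."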